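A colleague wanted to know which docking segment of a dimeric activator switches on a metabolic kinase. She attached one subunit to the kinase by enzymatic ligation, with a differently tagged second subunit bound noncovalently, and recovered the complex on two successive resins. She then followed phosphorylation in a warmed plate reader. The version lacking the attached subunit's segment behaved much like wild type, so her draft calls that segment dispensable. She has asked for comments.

Purification through two tags establishes which chains were together on the resin, and their pairing can change afterward. A docking segment can stabilize the entire complex without belonging to the dimer interface. Once it is gone, the unattached subunit may leave and form wild-type dimers capable of activating the kinase. Her result could therefore arise even if the segment is essential.

The main revision is to measure each construct by size exclusion with multiangle light scattering, using the plate reader's temperature and buffer. She should look for free activator dimer and material near double the intended mass. A sound wild type cannot vouch for a mutant.

She should also add the reciprocal and double deletions, kinase alone, and an unligated mixture. Early, stoichiometric fractions from the second resin should be gel-filtered cold and used promptly.

Her claim stands if the mutant stays intact without swapping subunits. Otherwise, its rate belongs to a mixture, and the assignment must come from stable constructs. Rescue would remain unproven, although adding increasing amounts of wild-type dimer to the double deletion would test its plausibility.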